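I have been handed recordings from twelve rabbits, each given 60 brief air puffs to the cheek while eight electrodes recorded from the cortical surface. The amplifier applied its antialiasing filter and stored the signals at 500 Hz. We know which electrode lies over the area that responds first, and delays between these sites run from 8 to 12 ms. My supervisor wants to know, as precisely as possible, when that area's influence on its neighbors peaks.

My usual choice for timing is a General Linear Kalman Filter fitted to all of an animal's trials jointly. Is there any reason to avoid it? It gets into trouble at 1000 or 2000 Hz, where many lags and adaptation constants near 0.02 let it chase noise and lose the driver. These files are at 500 Hz, though, and our known delays span four to six samples. That problem doesn't apply, and averaging separate trial fits would only delay the peak I want.

I'll fit jointly, with order six to cover 12 ms and both constants at 0.02. From the coefficients I'll compute squared partial directed coherence, average over our frequency band, sum the first area's outflow to the other sites, and read off the time of its maximum.

The routine checks will do. Its lead over the runner-up should have a 95% bootstrap interval above zero across rabbits, the latency should be physiologically sensible, and neighboring orders and constants should tell the same story. I can start on the files as they are.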